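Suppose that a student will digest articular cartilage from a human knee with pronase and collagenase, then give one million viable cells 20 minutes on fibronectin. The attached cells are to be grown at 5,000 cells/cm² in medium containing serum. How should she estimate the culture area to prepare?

Any advance estimate means borrowing a recovery rate. Such rates can mislead when carried between materials, because a different share of each may have the property being selected. Human nasal septal cartilage illustrates this: about half its freshly digested cells can attach, five times the articular figure. That bulk fraction can resemble unattached and unsorted cells in cultured markers and growth, with no demonstrated matrix advantage over unsorted cells. Reports are mixed, so septal workers should check their yield and compare all three populations.

That planning error requires a change of tissue, however, and this student's cartilage is articular, the source of the customary figure. She can use roughly 10% in the ordinary way. One million viable cells multiplied by 0.10 gives about 100,000 attached cells. Dividing by 5,000 cells/cm² gives 20 cm², so she should prepare one T25 flask and seed from her routine count.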